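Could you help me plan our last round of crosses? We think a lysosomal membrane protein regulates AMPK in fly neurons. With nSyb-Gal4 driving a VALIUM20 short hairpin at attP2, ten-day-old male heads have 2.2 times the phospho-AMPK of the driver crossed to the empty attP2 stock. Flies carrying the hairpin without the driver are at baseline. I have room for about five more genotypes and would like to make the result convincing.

Cross nSyb-Gal4 to a VALIUM20 GFP hairpin at attP2, in the same background, and make those offspring your reference. An empty site produces no hairpin, and simply driving one in neurons can push head phospho-AMPK to two or three times baseline. Your whole increase could arise that way, and another hairpin against your gene could repeat it.

Spend three more slots on comparable driven hairpins against genes with no expected AMPK connection. Keep your current genotypes, culture everything at once, and load all groups on each gel. Detect phosphorylated AMPK, total AMPK and a loading control.

After normalizing, divide GFP by the empty-site control to size the background rise. You need your own figure because this effect has been examined under few conditions. Then test knockdown over GFP and give that ratio's confidence interval.

Should the knockdown clearly exceed all four control hairpins, use the last slot for an RNAi-resistant rescue, keeping the hairpin expressed and UAS copy number matched. Otherwise, describe the protein's role as unresolved.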